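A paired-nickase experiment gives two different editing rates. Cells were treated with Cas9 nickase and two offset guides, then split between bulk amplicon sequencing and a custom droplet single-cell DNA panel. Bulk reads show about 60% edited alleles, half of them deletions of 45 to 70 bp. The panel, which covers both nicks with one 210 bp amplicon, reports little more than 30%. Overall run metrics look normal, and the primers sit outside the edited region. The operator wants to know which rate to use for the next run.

**Likely cause.** The panel may be missing the larger deletions. Whichever enzyme made them, losses of more than about 40 bp can be under-reported from a short droplet amplicon. Confirming that the primer sites survive does not rule this out, because weakly recovered products can fail the per-cell filters.

**Checks.** Subtract the deletions from the amplicon length. Here that leaves 140–165 bp, and anything below about 170 bp is questionable. Next, multiply bulk editing by the share of edits that are not long deletions. Here 0.60 × 0.50 gives 30%, close to the panel's figure. Overlay the two indel-length histograms and look for a gap restricted to long deletions. Examine raw junction reads, per-cell depth, and uncalled cells. Scarce junction reads point toward library loss, while plentiful ones without calls point toward software.

**Action.** Size further runs on 30% until the amplicon is validated, without treating that as true editing or trusting its zygosity calls. If possible, try a longer amplicon whose reads still cover both nicks. That remedy is untested and the length limits are tentative, so check it against bulk again.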